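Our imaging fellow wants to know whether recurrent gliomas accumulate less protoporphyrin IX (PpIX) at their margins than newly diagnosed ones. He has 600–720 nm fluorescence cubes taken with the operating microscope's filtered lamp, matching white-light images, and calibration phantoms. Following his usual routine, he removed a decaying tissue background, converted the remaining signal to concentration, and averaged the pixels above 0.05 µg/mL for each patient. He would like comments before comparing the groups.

Refit the spectra with a background line that can slope either way before comparing anyone. Lamp light escaping the excitation filter reflects from tissue and can make the baseline climb. A decaying model probably underestimates weak PpIX, so differences in reflection could pass for biology. This bias is inferred; gauge it by adding known PpIX signals to blanks and refitting.

Use nonnegative PpIX and photoproduct spectra plus an unconstrained b₀ + b₁(λ − 660)/60, and check blank residuals for leftover structure.

Next, drop the concentration cutoff, because bloody tissue can have a detection limit tens of times higher. Obtain standard errors from s²(AᵀA)⁻¹, with residual variance s² and design matrix A. Count PpIX as detected where its amplitude exceeds its 99.99% confidence half-width. Keep undetected pixels in the margin averages, since discarding them inflates the means.

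Finally, divide fluorescence by Rx·Rm^p, using calibrated reflectances at 465–485 and 625–645 nm respectively. Derive p, correction limits and concentration scale from phantoms spanning realistic absorption and scattering. Distrust the correction below about 1% blood, and verify against a contact probe.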